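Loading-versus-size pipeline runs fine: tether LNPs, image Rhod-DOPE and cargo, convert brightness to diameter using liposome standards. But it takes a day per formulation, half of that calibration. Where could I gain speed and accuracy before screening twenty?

The biggest gain is to drop the liposome conversion and calibrate once for the whole screen, using an LNP reference. Liposome brightness scales with surface area, whereas Rhod-DOPE premixed into ionizable LNPs tends to scale with volume, probably because the anionic dye is drawn inside with the RNA during acidic mixing. Your conversion would then make a twofold diameter difference look 2.8-fold, distorting the loading curve.

1. Check the size conversion first. Start with the cube root of brightness, but confirm it, especially for lipids other than MC3. Measure three LNP batches of the same composition but different sizes by NTA or cryo-EM, and plot log median brightness against log median diameter, correcting for field decay if you use TIRF. A slope near two suggests surface labelling, and near three suggests volume labelling. Repeat for your most different composition.

2. Replace daily liposome standards with a ten-minute check. Fix the acquisition settings, then image fluorescent beads for drift and a dye solution for flat-field correction. Recalibrate after realignment or an unexplained shift above about 10%.

3. Anchor each formulation separately. Dye incorporation can change with composition, so match median brightness to median NTA diameter. DLS is quicker for catching aggregation, but overweights large particles.

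4. Run samples in parallel. Passivate six-channel slides in batches and load five formulations plus your reference LNP on each. Twenty then fit on four slides, plausibly two or three days per replicate.

5. Automate acquisition and analysis. Collect 2,000 to 3,000 well-separated particles per sample. Detect spots in the lipid channel and measure cargo at those positions, so weakly loaded particles are retained.

6. Check the cargo signal once. Use singly labelled LNPs to measure bleed-through, and bleach the acceptor in dual-labelled ones to test for FRET. With a far-red cargo dye, rhodamine brightening means loaded particles are being undersized, so reduce the labelling. For copy numbers, divide by single-cargo brightness and correct for the labelled fraction.

Pilot this on two formulations you have already measured. With volume scaling, the cargo-to-rhodamine ratio reports loading density, so expect it to be nearly flat across sizes. If the size exponent varies with composition, rank the screen by cargo-to-lipid ratio and NTA size, then fully calibrate the best three or four. Make all twenty from the same dye stock and labelled cargo lot, so batch differences cannot masquerade as formulation effects.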